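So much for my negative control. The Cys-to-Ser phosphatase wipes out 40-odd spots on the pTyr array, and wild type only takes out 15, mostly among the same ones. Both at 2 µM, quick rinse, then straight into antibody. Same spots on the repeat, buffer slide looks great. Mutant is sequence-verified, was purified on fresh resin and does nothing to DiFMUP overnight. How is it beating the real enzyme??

Your mutant is most likely substrate trapping. Cys-to-Ser mutants still bind pTyr but can't hydrolyse it, so at 2 µM it stays on through a quick rinse and blocks the antibody. Wild type normally releases its substrates and erases spots it turns over well, which fits the overlap, but it could be masking some too.

- To confirm it, probe slides treated with each protein for the protein or its tag. Masked spots should light up.
- To fix it, wash all slides with high salt and then 0.1 to 1% SDS, if the array tolerates it, and rinse well before antibody. Masked spots should return, while dephosphorylated ones stay blank.
- If masking persists, titrate both proteins down to about 20 to 200 nM.

Use wild type plus 1 mM vanadate (without EDTA) as your negative control, though vanadate can also block binding, so it can't exclude masking. Keep both sets of spots as candidate substrates, and test the top hits as soluble peptides for dephosphorylated product by HPLC, alongside a non-hit and a known substrate.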